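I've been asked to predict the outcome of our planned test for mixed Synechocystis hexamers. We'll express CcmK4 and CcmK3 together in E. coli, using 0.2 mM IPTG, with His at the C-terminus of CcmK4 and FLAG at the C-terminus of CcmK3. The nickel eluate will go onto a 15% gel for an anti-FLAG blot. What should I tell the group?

The monomers' similar masses needn't bother me, since the antibody picks out CcmK3.

But I'll only ever see these proteins wearing one set of tags, and an added piece can create contacts or spoil them. Inactive Parkin, an enzyme, barely gathers on damaged mitochondria until it's fused to a self-associating tag, probably because each docked molecule then brings companions.

That tag inflates a signal, so the analogy can't give me my direction. For this pair, the known error is downward. C-terminally tagged CcmK4 appears to be proteolysed, and same-end tags weaken the partner signal, though nobody has established why. I'd expect a faint band, which we could mistake for reluctance to mix.

I'll recommend moving His to the N-terminus of CcmK4 and leaving FLAG on the C-terminus of CcmK3. I'll add His- and FLAG-tagged CcmK4 together as the benchmark for efficient mixing, and check bait recovery before reading the blot. With that design, I can predict mostly CcmK4 on the stained gel and a clear FLAG band below the benchmark.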